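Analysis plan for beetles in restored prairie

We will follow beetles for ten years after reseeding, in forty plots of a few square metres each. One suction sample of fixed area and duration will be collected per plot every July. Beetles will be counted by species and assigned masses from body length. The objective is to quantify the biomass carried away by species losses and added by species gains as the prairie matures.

Each sample's beetles will be allocated at random to two halves. The partition between them into lost, gained and shared biomass will supply the zero-year observation, representing sampling noise free of change over time. We will not subtract a null that permutes beetles among years at fixed totals, because it would absorb real shifts in overall abundance.

Between-year partitions will reuse those halves and be expressed per half-sample. Losses and gains will be regressed on years elapsed, with and without zero, and growth beyond the baseline will be reported as turnover.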